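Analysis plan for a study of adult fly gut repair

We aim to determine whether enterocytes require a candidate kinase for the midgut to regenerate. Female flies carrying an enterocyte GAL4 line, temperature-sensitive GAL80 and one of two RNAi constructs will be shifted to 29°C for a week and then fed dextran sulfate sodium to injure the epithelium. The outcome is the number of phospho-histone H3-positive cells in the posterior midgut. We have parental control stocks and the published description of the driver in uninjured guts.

Before assigning any effect to enterocytes, we will establish where the driver is active in the injured posterior midgut. Its description comes from healthy tissue. If it also reaches progenitors under our conditions, knockdown there could alter mitosis directly, and both RNAi constructs would share that ambiguity.

Flies carrying a nuclear reporter will undergo the same temperature shift and feeding, with samples taken before injury and at the assay time. A scorer who cannot see the reporter will classify all epithelial nuclei in the assayed region, using nuclear size, position, Prospero staining and a GAL4-independent progenitor marker.

For every gut, we will report each cell type's coverage, defined as its labeled nuclei over its total nuclei. We will also report specificity, defined as labeled enterocytes over all labeled cells.

Mitotic counts will then be compared with parental controls. If expression is essentially restricted to enterocytes, we will attribute an effect to them. Otherwise, our conclusion will list every substantially labeled population, and we will narrow it only after repeating the knockdown with verified drivers that separate them.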